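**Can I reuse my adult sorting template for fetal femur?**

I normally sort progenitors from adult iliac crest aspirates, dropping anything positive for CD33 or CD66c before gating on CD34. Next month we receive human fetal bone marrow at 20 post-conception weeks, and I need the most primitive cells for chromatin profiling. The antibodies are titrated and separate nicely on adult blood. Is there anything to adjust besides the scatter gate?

**Best answer**

Yes. Suspend those two exclusions until you know what they remove. In second-trimester fetal liver, CD66c and CD33 are both widespread among CD34+ cells, so CD66c cannot be assumed to pick out a few granulocyte precursors before birth. That evidence is qualitative and does not establish what fetal marrow does. Neither does good separation in adult blood.

Spend an aliquot finding out. Give each lineage antibody its own detector alongside CD34, CD38, CD45RA, CD90 and CD49f. Use Fc block, and draw thresholds from fluorescence-minus-one tubes of the fetal marrow itself, because the biggest peak might be positive.

With no lineage gate applied, select CD34+CD38−CD45RA−CD90+CD49f+ cells. For each donor, calculate the proportion that is positive for CD66c, for CD33 and for either. The last figure is the share of candidate stem cells these exclusions would send to waste. Restore an exclusion only if its cost is negligible. Otherwise, your chromatin profiles could describe a small, unrepresentative remnant of the population you wanted.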